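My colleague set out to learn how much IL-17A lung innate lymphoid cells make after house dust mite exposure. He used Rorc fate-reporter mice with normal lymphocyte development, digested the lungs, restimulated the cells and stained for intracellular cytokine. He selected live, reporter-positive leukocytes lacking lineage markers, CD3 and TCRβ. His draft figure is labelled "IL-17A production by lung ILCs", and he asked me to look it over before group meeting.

The label is not yet justified, because half or more of those cells could be T cells. αβ T cells inherit the same reporter, and activation can pull CD3 and TCRβ off their surface together. They are numerous enough to dominate the gate and could supply much of its IL-17A.

He should repeat the stain with CD5 on a separate detector, since activated T cells keep CD5 high. After applying his existing gates to single cells, he should draw a CD5 boundary using a fluorescence-minus-one control and that sample's T cells. He should then measure IL-17A only among the CD5-negative cells and show the CD5 plot.

ILC abundance is the apparent frequency multiplied by (1 − f), with f being each lung's own CD5-positive fraction. That multiplication cannot repair the cytokine percentage, because the two populations may respond differently.

Published contamination estimates are few and cannot rescue his existing files. Until he restains, the figure should name the markers used and state that the population may include many T cells.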